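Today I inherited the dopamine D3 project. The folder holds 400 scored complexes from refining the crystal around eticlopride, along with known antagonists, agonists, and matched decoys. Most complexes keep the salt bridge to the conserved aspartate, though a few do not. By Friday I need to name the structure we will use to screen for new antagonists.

Requiring that salt bridge could cost me the best model. We dock into the emptied pocket, so a faithful eticlopride pose guarantees little. I will fingerprint the residue interactions of the 25 best-scoring complexes, cluster them at a Jaccard distance near 0.6, and take every cluster's top scorer, including singletons and flipped poses. Then I will dock the known ligands and decoys into those models and the crystal, choose by early antagonist recovery, and confirm on held-out antagonists. Odd poses may fail too, and if the crystal wins, it stays.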